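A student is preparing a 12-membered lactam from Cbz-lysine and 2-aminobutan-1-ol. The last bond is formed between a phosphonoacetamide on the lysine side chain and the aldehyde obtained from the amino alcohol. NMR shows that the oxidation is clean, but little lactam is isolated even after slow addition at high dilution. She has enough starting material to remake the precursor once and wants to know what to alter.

Closure requires two events: the ends must meet, and the phosphonate carbanion must attack. Roughly, rate = folded fraction × attack rate once folded.

An N-2,4-dimethoxybenzyl group can raise the first factor. On the central amide, however, it adjoins the aldehyde and probably shrinks the second so much that cyclization can vanish. It therefore belongs on the distant lysine ε-nitrogen. She should reductively aminate Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde and NaBH₃CN, then phosphonoacetylate, couple and oxidize. The steric argument is inferred, so she should close a small portion first.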